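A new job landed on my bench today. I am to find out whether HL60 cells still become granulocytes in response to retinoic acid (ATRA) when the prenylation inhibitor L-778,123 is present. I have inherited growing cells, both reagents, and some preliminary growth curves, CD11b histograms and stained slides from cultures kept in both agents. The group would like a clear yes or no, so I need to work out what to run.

Most people would reach for the histograms and then check the slides for lobes. Dim staining and round nuclei would feel like two independent reasons to answer no. But sustained L-778,123 produces both in cells that are still differentiating, so I could be wrong twice over. CD11b has to travel to the membrane, and that transport relies on prenylated proteins. The drug weakens the respiratory burst as well. Nor can I use the growth curves, since it halts division by itself.

My answer has to rest on transcripts, with a washout to confirm it.

I need cells given nothing, inhibitor only, ATRA and vehicle, and ATRA and inhibitor. I will plate the ATRA conditions twice, then wash one set into plain medium at 24 hours. I will choose 5 µM ATRA, because one day at that dose is sufficient. With less, I would have to check that the washed vehicle cells differentiate, and otherwise add ATRA back to both washed cultures.

On Day 3, I will measure ITGAM, ITGB2 and JAML by RT-qPCR, plus a normally repressed gene and an unresponsive one. My reference needs validating, as ribosomal transcripts and total RNA per cell drop with differentiation. Each ΔCt is target Ct minus reference Ct. Taking away the untreated ΔCt gives ΔΔCt, and I will report 2^(−ΔΔCt).

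I will say yes if the panel mirrors the ATRA control and stands well clear of untreated and inhibitor-only cells. I will say no only if viable cells fail to induce it. There is no established cutoff, so anything intermediate gets weighed against scatter between independent runs.

I will also assay surface markers and burst in washed and unwashed cells. I expect both to develop after washing while the nuclei stay round, so shape gets its own column. RNA alone would leave function unproven, and washout alone would leave a reversible block possible.

My report should say that trafficking is an inferred explanation, and that other drugs or lines would need their own testing.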